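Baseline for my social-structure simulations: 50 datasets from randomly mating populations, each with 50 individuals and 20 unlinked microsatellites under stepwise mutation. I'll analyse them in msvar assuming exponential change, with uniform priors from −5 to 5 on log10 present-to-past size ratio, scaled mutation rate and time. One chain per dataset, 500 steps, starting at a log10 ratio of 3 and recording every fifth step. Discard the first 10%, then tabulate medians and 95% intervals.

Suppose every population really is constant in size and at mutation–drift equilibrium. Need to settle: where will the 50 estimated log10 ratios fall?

Msvar uses Markov chain Monte Carlo to explore demographic parameters together with a genealogy and mutation history for every locus. Each update changes only a small part of that state, and the size ratio can move far only as the genealogies adjust to it. Mixing is therefore slow, and useful runs commonly need roughly hundreds of millions of updates or more.

Here, 500 steps spread over 20 loci allow at most about 25 updates per genealogy, each containing 100 gene copies. Recording every fifth step gives 100 values, and burn-in removes only the first 50 steps. The remaining 90 values will be highly correlated and still governed by the start, which represents a thousandfold expansion.

The 50 medians will therefore mostly be strongly positive, probably near 3, although the true log10 ratio is 0. Many intervals will be misleadingly narrow and exclude zero because the chains have barely moved. Agreement among datasets offers no reassurance, since all share the same starting point, and the symmetric prior cannot help a chain that has not explored it.

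Before using this as a baseline, lengthen the runs by many orders of magnitude and start several chains per dataset at dispersed values, such as −3, 0 and 3. Choose burn-in from the traces, and require Gelman–Rubin statistics near 1 and effective sample sizes in the hundreds. Converged estimates should scatter broadly around zero, with most intervals including it.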